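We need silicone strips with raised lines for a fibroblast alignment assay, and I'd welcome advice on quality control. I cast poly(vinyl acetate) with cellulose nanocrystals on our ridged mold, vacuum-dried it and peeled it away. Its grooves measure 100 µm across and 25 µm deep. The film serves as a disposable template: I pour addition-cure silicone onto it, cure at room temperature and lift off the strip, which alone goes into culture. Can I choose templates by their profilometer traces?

Yes, those traces are the right basis for choosing templates. Solvent casting copies a mold well, and your film is used in the state in which you measured it.

This composite loses groove depth when it is softened in water and heat-bonded into a closed channel. For that job, you would press it on its mold before peeling. Your template only meets silicone at room temperature and is discarded before any medium is added, so it stays dry and rigid for its whole working life. Keep casting, drying and peeling as you do now.

Set a depth tolerance that suits the assay, then scan each template at its center and near both ends. Reject any with bubbles, tears or warping. Cure a small drop of silicone on an offcut to confirm that it sets and releases cleanly.

Measure the first strip from each batch optically, since a stylus can indent silicone, and record its ridge height with the cell data. Then sterilize and coat the strips as usual, including flat controls from the same mix.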